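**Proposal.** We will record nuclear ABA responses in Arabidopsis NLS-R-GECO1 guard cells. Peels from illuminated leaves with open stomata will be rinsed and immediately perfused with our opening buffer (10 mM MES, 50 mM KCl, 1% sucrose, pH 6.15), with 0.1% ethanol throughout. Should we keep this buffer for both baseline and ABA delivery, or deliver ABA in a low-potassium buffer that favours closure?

**Review.** Readers may worry about the hormone's solvent, but ethanol is constant throughout the recording.

I looked harder at treating opening buffer as rest, since a baseline solution that excites cells can obscure the response measured against it. The common recipe does just that. It includes 20 µM CaCl₂, enough to drive nuclear fluctuations despite 50 mM KCl, adding false peaks and reducing normalized amplitudes. Those who open stomata in it should leave out the CaCl₂ for the baseline.

That background depends on the added calcium, however, and your recipe has none. Apart from the ethanol, which a vehicle-only run can check, it is already the solution in which these nuclei stay quiet. Take the first option, since lowering potassium as ABA arrives would change two things at once. Record the baseline in your opening buffer and deliver ABA in it too.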